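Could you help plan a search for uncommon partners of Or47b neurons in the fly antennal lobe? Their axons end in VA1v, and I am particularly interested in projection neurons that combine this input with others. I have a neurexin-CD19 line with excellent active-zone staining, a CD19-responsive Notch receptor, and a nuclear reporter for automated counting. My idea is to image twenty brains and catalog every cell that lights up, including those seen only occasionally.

A quick catalog could present neurons of unrelated glomeruli as your uncommon partners. Neurexin fusions can label such cells even when active-zone staining is excellent, probably because ligand left on axon shafts triggers passing contacts. Fluorescent nuclei would give you no way to spot the error.

1. Add neuronal synaptobrevin and syndecan ligands. The CD19 extracellular domain goes after synaptobrevin's transmembrane segment or at syndecan's amino terminus. Pair them with a tagged receptor carrying neuroligin's intracellular domain. Syntaxin, Dpr10 and DIP-gamma are poor substitutes because they share neurexin's problem.

2. Switch to a membrane-bound reporter. Drive each ligand in Or47b neurons, and confine the receptor to projection neurons covering many glomeruli, so local interneurons do not hide the dendrites.

3. Let the wrong cells decide which ligand you keep. In each lobe, count labeled uniglomerular neurons with dendrites outside VA1v, and do the same in driverless flies. Reject any ligand above that background. Tally multiglomerular neurons separately. Give this step the most care, and do not overrule it with staining, since syndecan can be visible along axons yet label selectively.

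4. Compare the number of labeled VA1v projection neurons with the known count. Even a specific ligand can miss a glomerulus's entire set, possibly through weak receptor expression, so stain for the tag before interpreting an absence.

5. Try one and two ligand copies. A multiglomerular partner can be invisible with one synaptobrevin copy and show up in most lobes with two. Repeat step 3 whenever the dose changes.

6. Build the catalog with both ligands if both pass, giving the fraction of hemispheres in which each cell type appears.

Support for these constructs comes from only a few glomeruli, and results elsewhere are mixed, so rely on your own VA1v check. Call each new partner a candidate until electron microscopy or paired recordings establish the connection.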